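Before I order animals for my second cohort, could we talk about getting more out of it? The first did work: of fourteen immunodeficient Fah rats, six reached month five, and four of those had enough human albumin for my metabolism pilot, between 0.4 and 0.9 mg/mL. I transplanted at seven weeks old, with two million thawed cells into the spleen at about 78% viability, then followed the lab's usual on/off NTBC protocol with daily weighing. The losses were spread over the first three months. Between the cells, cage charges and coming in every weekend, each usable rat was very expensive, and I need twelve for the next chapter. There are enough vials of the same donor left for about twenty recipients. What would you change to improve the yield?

I'd change the NTBC cycling, the likeliest cause of your losses, and add retrorsine pretreatment, which stops rat hepatocytes competing with the graft. At your current yield, twenty recipients would give only about six usable rats.

1. Replace on/off cycling with a fixed seven days at 0.2 mg/L and four at 5 mg/L, starting a week before transplantation. Liver failure can precede weight loss, so use weight only to rescue early. Even nine-day low phases can kill, so check tolerance in a few untransplanted rats first.
2. Pilot retrorsine at 30 mg/kg about two weeks before transplantation, with veterinary approval, using the rat SALIC preconditioning protocol as your guide.
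3. Transplant nearer five weeks old, keeping two million viable cells. Your viability is adequate.
4. Measure albumin monthly and drop rats still flat at three months.

Run six first, necropsy any losses, and commit the other fourteen once survival and albumin improve. Twelve remains optimistic, so reserve more donor vials now.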